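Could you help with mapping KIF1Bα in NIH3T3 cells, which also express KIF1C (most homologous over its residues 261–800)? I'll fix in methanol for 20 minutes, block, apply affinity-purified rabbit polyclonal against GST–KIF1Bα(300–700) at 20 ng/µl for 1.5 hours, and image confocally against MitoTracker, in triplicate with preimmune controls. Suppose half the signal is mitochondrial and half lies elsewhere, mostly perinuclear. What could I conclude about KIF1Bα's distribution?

Let's begin with what the antibody was taught to recognize. Residues 300–700 lie wholly within the stretch where the two kinesins are most alike, so we should expect some of a polyclonal mixture to bind KIF1C. Affinity purification on the immunogen retains those antibodies, because they bind KIF1Bα perfectly well. Most of this fragment is also shared with the KIF1Bβ splice form, if the cells express it. Preimmune serum lacks all these induced antibodies, so a clean control tells us nothing about cross-reaction.

Could this account for half the signal? It readily could, given comparable amounts of the proteins and many shared epitopes. KIF1C is also associated with the Golgi region, which is just where our extra staining lies. Antibodies against the GST tag could survive purification too, but they are a smaller concern because the parasite GST differs substantially from the mouse enzymes.

Now we take the methanol. It precipitates proteins and exposes epitopes, but also extracts lipids, some soluble motor and some MitoTracker. If mitochondria remain clearly outlined, dye loss is unlikely to misassign half the signal. Loss of soluble motor does mean that we are measuring shares of what was retained. Neither blocking nor confocal sectioning can separate two proteins carrying the same epitope.

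We could conclude only that about half of the retained immunoreactivity overlaps mitochondria. That is consistent with a mitochondrial pool of KIF1Bα, but it establishes neither a 50:50 distribution nor a perinuclear pool, for which KIF1C is a likely contributor. We should absorb the antibody against the corresponding KIF1C fragment and confirm the loss of cross-reaction, or use an antibody against the α-specific tail. Staining cells depleted separately of KIF1Bα and KIF1C would then show which signal belongs to which protein.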